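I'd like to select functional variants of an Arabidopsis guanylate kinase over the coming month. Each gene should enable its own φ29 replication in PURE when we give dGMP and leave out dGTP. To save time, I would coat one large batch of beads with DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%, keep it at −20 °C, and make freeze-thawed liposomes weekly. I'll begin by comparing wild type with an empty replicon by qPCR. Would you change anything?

I would change both the lipid mixture and the schedule. With your present membrane, liposomes that express guanylate kinase support substantial replication of kinase-free DNA in other liposomes. Your empty replicon will look properly dead by itself and then amplify in competition. The likeliest explanation is that nucleotides escape despite their charge. Active genes still come out ahead, but you lose part of the advantage you are selecting on, even with dilute DNA.

Coat the beads with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. When separately loaded populations are combined equally, this increases the producers' amplification advantage about twofold. The active template is also favored when the DNAs are mixed before encapsulation, as your variants will be. In the pilot, calculate end copies over start copies for each template, and expect the empty replicon to show some gain even now.

Drop the month's supply of beads. Once they contain cholesterol, keeping them at −20 °C beyond two days can compromise the reaction. Put bead coating at the start of each week's preparation.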